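A measurement that reaches its maximum early cannot report what changes beyond that point. Cell biologists meet this when counting parasite-containing compartments coated with an immune protein. A compartment can lose much of its coat and still count as positive, and strong immune stimulation hides the loss further, possibly by oversupplying the protein. They need gentler stimulation and measurements of brightness.

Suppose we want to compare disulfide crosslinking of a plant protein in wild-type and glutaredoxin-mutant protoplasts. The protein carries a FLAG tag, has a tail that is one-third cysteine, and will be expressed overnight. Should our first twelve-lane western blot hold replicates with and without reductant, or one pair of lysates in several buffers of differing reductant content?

Sorting molecules into linked and unlinked is also a yes-or-no score, and such scores stop moving once everything qualifies. Like a thinly coated compartment, a subunit held by one disulfide probably scores the same as one held by several. Both genotypes can therefore run entirely as oligomers, making the glutaredoxin seem irrelevant.

Take the second option. Here sensitivity comes from breaking some of the bonds after extraction. Block thiols at lysis with N-ethylmaleimide, try 0, 1, 4, 10 and 30% β-mercaptoethanol, and heat all samples identically. Keep the high doses, because 4%, normally considered fully reducing, may only partly reduce such a protein. Then run your replicates at a dose where wild type shows both monomer and oligomer.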